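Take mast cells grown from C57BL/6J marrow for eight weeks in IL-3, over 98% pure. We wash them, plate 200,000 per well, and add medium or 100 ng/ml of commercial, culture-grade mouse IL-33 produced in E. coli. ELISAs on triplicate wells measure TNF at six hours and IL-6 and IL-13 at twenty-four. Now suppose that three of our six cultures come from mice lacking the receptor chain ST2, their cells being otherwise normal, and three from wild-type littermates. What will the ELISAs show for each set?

IL-33 signals through ST2 paired with the IL-1 receptor accessory protein, recruiting MyD88 and activating NF-κB and p38. Marrow-derived mast cells carry abundant ST2 and make cytokines in response without any IgE cross-linking, and 100 ng/ml is a strong dose. Without ST2, the accessory protein cannot respond to IL-33.

Because our protein was made in E. coli, we might wonder whether endotoxin could stimulate both sets through TLR4. Culture-grade cytokines are typically specified at less than 1 endotoxin unit per microgram, so we would be adding at most about 0.1 unit per ml, or roughly 10 pg/ml of LPS. These cells are usually stimulated with tens to hundreds of nanograms of LPS per ml, at least a thousand times more. Macrophages are more sensitive, but we have at most a few thousand contaminating cells per well, and at that trace dose they should contribute very little. Endotoxin is therefore too scarce to change the outcome.

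We expect all three wild-type cultures to show a clear rise in TNF at six hours and large rises in IL-6 and IL-13 at twenty-four, with some variation in size between mice and little or nothing in their medium wells. The three ST2-deficient cultures given IL-33 will stay at their medium-only baseline for all three cytokines.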